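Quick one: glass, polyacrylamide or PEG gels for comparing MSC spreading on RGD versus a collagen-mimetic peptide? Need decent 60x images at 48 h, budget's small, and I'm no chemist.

Use glass. It's cheap, images best at 60x, and needs no real chemistry if you buy biotinylated peptides.

1. Coat plasma-cleaned #1.5 coverslips with 0.1 mg/mL PLL-g-PEG-biotin for 30 to 60 minutes. The PEG resists serum proteins that would otherwise mask your comparison.
2. Rinse, add 20 µg/mL neutravidin for 30 minutes, and rinse again.
3. Add peptide for an hour, trying 0.01, 0.1 and 1 µM, then rinse. Order both with a spacer, and make sure the collagen mimetic is triple-helical, which integrin binding requires.
4. Seed 2,000 to 3,000 cells/cm² serum-free, adding 1% serum after four hours.
5. Fix at 4 and 48 hours, stain with phalloidin and DAPI, and measure at least 50 isolated cells per condition in three experiments.

Include no-peptide and scrambled RGD controls, which should stay nearly empty, and pilot those to 48 hours first. Keep the early time point, since MSCs will have deposited their own matrix by day two. Coating face down on 50 µL drops on Parafilm saves reagent.

If money is very tight, adsorbed BSA-peptide conjugates with a BSA block work, though background rises sooner. Choose polyacrylamide with sulfo-SANPAH only if stiffness matters. PEG gels are better for 3D encapsulation, but cost more.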